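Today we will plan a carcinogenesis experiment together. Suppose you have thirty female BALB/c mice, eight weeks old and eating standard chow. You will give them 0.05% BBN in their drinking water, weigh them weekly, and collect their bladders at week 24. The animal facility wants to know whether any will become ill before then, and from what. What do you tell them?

Name invasive urothelial carcinoma of the renal pelvis or ureter as the likeliest cause of weight loss and death, and expect losses before week 20. BBN's reputation for acting slowly in females misleads here. By 17–20 weeks, nearly nine in ten evaluable BALB/c females have upper tract cancer, while under a fifth have bladder cancer. So finish near week 17, and section both kidneys and entire ureters alongside the bladder, including from mice found dead. Keep the chow fixed, because diet can shift the site. The evidence is limited, so confirm this in a pilot.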